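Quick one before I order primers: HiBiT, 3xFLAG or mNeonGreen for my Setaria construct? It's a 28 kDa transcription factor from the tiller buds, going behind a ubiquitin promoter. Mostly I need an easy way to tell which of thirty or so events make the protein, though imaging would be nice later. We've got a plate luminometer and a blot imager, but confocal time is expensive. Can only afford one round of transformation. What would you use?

I'd use HiBiT. It's sensitive enough for a scarce transcription factor, and you can rank thirty events on your luminometer in an afternoon.

1. Put it on a short flexible linker at the end furthest from known functional domains, usually the C terminus.
2. Check the construct in protoplasts before spending your one transformation.
3. Compare tiller buds and young leaves from a few events first. Even with a ubiquitin promoter and a good protoplast signal, leaves may degrade a factor that accumulates in its native tissue.
4. Assay all events at one stage, using buds unless leaves work reliably. Use the lytic reagent in white plates, including wild type and normalising to total protein.
5. Confirm full-length protein, about 30 kDa, by HiBiT blotting in the best events.

Choose 3xFLAG if ChIP or pull-downs are the priority, or add it in tandem now. mNeonGreen only wins if live imaging in buds is essential, since it doubles the protein's size. A transient fusion can show localisation later.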